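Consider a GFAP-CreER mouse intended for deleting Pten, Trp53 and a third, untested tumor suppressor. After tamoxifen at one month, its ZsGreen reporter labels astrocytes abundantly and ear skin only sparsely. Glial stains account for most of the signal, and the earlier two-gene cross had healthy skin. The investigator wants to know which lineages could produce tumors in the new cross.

Sparse labeling arises when a small fraction f of M cells recombines, as skin endothelium can with GFAP-CreER. If each transforms independently with probability p, tumor risk is about 1 − exp(−fMp). Genotype sets p, so the same cells can yield no vascular lesions without Pten and Trp53, yet almost certain angiosarcoma without Ptpn12 too. Healthy skin therefore cannot bound f, and glial stains cannot measure it. Stain CD31, find vessels first, and count k labeled cells among N endothelial cells across mice. Then f ≈ k/N, with a 95% ceiling near 3/N when k is zero.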